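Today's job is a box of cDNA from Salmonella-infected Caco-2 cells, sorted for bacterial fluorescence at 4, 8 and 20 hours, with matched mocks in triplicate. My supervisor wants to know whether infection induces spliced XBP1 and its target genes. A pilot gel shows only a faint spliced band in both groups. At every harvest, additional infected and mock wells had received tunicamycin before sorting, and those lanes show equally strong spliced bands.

Before trusting a faint band, I should think about when it deceives. Infection sometimes lowers the ligase RTCB, and cells may then be unable to complete XBP1 splicing however active IRE1 is. Not every group finds this, and the way to check a given model is to challenge the infected cells themselves with an ER stressor.

That challenge is already on the gel. Sorted, infected cells spliced as strongly as mock cells under tunicamycin at every harvest, so bystanders cannot account for the band. The machinery works in the cells I care about. Besides, my supervisor is asking about XBP1 output, for which splicing is the direct measurement. The routine analysis will do.

First, I'll amplify all the replicates with primers flanking the 26-nucleotide intron, keeping the reactions short of saturation and including a water blank.

Next, I'll resolve the products on a 3% agarose gel and quantify unsaturated images. For each lane, the spliced fraction is spliced signal ÷ (spliced signal + unspliced signal). Because faint bands are hard to measure, I'll back this up with splice-specific qPCR.

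Then I'll compare each infected sample with the mock from its own harvest, judging the difference against the spread between biological replicates. The tunicamycin samples will show what a large response looks like.

After that, I'll quantify ERdj4, EDEM1 and SEC24D, normalising to reference genes that hold steady during infection. These will tell me whether the downstream programme follows the splicing result.

Finally, I'll plot every replicate by time. If the full set agrees with the pilot, my conclusion will read, "Infection did not detectably induce XBP1 splicing at 4, 8 or 20 hours, although the cells remained able to splice." I'll give the target gene results beside it and keep the claim to XBP1 output. No new infections are needed.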